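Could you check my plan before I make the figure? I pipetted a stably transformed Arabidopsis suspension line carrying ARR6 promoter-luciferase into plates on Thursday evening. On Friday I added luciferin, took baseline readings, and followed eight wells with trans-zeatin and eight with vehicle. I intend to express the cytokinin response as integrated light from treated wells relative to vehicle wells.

Rejecting these plates because they sat overnight would waste usable data. That concern belongs to freshly transfected suspension protoplasts, where luciferase made from the incoming plasmid probably builds up enough to obscure induction. Those need luciferin around hour 6 and hormone around hour 7. Your line is stably transformed, so that schedule does not apply.

Keep your plan. Verify that the baselines agree, integrate every well over an identical window after dosing, and divide the treated mean by the vehicle mean. Show their difference and the replicate spread too.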